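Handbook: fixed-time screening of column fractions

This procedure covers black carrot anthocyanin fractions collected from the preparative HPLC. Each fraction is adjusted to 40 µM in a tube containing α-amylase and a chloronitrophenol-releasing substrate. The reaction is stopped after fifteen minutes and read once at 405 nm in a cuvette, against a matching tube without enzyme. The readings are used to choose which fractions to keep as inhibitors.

1. Keep fractions that read at or above the uninhibited control. Black carrot material can boost the apparent product yield enough to mask inhibition, and the reference tube does not correct this.
2. Read product standards with and without each fraction at the stopped mixture's pH, and use the matching slope. Co-eluting compounds may intensify the product's color, although neither this explanation nor the correction is established.
3. Retest negatives by single-injection calorimetry. This is the essential step, because heat is unaffected by color. Inject enzyme to about 5 nM into 1 mM substrate (S0) at 37 °C, with and without 100 µM anthocyanin.
4. Record baseline-corrected power P to completion, because the calculation needs total heat Qtot, which should match the control's. Using cumulative heat Q, compare rates v = S0 × P/Qtot at equal remaining substrate, S0 × (1 − Q/Qtot).
5. Repeat at 40 µM to exclude a dose effect. Where only calorimetry detects inhibition, select fractions by calorimetry.
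6. Check each new batch beside cyanidin-3-glucoside, because outcomes differ from lab to lab and some negatives are real.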